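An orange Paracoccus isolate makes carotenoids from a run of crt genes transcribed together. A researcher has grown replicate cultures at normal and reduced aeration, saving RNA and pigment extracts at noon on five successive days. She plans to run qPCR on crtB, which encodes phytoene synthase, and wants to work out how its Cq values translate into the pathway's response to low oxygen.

Measure every crt gene across the five days, alongside pigment per cell. The reason follows from how RNA accumulates.

Gene i's RNA is made at rate sᵢ and lost with rate constant kᵢ, so it settles at sᵢ/kᵢ. With perfect doubling and stable references:

control ΔCq − treated ΔCq = log2(sᵢ ratio) − log2(kᵢ ratio),

where ratios are treated over control.

Internal promoters and early termination can make the first term gene-specific, and unequal decay can do likewise for the second. Neighbors therefore need not share even a sign. A flat crtB result constrains only crtB.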